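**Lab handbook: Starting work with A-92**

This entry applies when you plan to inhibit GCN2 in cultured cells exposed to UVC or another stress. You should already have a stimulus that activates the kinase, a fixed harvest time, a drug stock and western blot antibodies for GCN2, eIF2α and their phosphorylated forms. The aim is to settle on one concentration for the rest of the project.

A quick verdict from phospho-GCN2 (Thr899) can label an effective dose a failure and prompt overdosing, because autophosphorylation can continue when eIF2α phosphorylation is already blocked.

1. Test vehicle and twofold steps from 1.25 to 20 µM, with and without your usual stress. Unstressed lanes are essential because excess A-92 can raise phospho-eIF2α itself.

2. Probe phospho-eIF2α (Ser51), total eIF2α and a loading control. Record phosphorylated over total eIF2α as R to correct for protein amount.

3. Compute (stressed drug R − baseline R) / (stressed vehicle R − baseline R), where baseline means unstressed vehicle. This shows how much response survives.

4. Adopt the lowest dose scoring near zero whose unstressed lane does not exceed baseline. A persistent Thr899 band does not disqualify it, since the substrate response is blocked.

5. Verify against GCN2 knockout or knockdown in each new system, because experience elsewhere is inconsistent. If your stress also activates PERK, PKR or HRI, target the level in stressed GCN2-deficient cells, since baseline will be out of reach.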